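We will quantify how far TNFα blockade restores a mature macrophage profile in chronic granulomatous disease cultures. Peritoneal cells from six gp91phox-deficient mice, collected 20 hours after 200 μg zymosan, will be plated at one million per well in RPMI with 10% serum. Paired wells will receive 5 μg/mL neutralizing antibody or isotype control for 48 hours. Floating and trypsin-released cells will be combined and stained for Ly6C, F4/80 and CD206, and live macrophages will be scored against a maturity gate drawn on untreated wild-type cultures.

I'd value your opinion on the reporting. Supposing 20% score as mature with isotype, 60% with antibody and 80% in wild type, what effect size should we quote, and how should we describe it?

The antibody adds 40 percentage points against a deficit of 60. Could selective death explain that? Moving from 20% to 60% by losing immature cells would require about five-sixths of them to die while every mature cell survived. A sixfold survival bias is unlikely from neutralizing TNFα in serum-supported cultures, and pooling floating and adherent cells guards against selective recovery.

Quote the absolute difference, with a 95% confidence interval from the six paired mouse values: "TNFα blockade increased the proportion of live macrophages with a mature marker profile from 20% to 60%, a rise of 40 percentage points that closed two-thirds of the gap to wild type (80%)."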